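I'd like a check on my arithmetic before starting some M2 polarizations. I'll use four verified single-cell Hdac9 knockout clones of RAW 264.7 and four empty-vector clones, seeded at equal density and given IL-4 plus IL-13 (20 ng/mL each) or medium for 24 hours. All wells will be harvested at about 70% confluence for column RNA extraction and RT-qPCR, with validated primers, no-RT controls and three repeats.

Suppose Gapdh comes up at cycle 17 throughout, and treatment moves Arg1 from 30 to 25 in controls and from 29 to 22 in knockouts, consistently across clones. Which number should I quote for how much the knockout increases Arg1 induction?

With Gapdh constant at cycle 17, the control ΔCt for Arg1 falls from 13 to 8 on treatment. That is five cycles, or a 32-fold induction if the product doubles each cycle. In the knockouts, ΔCt falls from 12 to 5, which is seven cycles, or a 128-fold induction.

The main risk is choosing the wrong comparison. Treated knockouts come up three cycles earlier than treated controls, so they contain eight times as much Arg1 transcript. However, untreated knockouts already contain twice as much, so only a factor of four reflects greater induction. Because that calculation depends on the baselines, they must be measurable, and cycles 29 and 30 should be comfortably so with validated primers and clean no-RT controls.

Another possibility is that the knockouts grow or survive differently, changing Arg1 indirectly through crowding or stress. To explain the result, this would have to alter the cytokine response fourfold, since any effect shared by treated and untreated wells cancels in the ratio. Equal seeding, a short treatment and similar confluence at harvest leave little room for so large an effect, and agreement across four clones per genotype argues against a clonal quirk. Nothing here suggests that growth accounts for the difference.

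The number to quote is fourfold: Hdac9 knockout raises Arg1 induction by IL-4 plus IL-13 from 32-fold to 128-fold. The twofold higher baseline and eightfold higher treated expression can be reported alongside it, labelled as such. The confidence interval should be calculated on the two-cycle difference between genotypes, using each clone's mean ΔΔCt, and then converted to a fold change.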